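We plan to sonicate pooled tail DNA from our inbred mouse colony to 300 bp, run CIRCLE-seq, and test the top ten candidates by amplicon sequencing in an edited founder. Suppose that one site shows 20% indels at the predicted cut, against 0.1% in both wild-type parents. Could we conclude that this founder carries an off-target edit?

Your search begins with a preparation that discards most of the sample, and such losses can depend strongly on how the material is first broken up. In CIRCLE-seq, sonication can give far fewer circles than enzymatic fragmentation, possibly because damaged ends accept adapters poorly. Someone short of circles should therefore try enzymes before collecting more tissue.

You may well suffer that loss, but it could affect your conclusion only if the claim depended on how much the library contained. Yours concerns one site, measured independently in the founder's own DNA. Molecules lost while making circles can't create indels in that separate assay.

So yes, 20% at the predicted cut, with both parents at background, would establish an off-target edit. Sonicate as planned, run the amplicons alongside the parental controls, and report the site as confirmed if it comes out that way.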